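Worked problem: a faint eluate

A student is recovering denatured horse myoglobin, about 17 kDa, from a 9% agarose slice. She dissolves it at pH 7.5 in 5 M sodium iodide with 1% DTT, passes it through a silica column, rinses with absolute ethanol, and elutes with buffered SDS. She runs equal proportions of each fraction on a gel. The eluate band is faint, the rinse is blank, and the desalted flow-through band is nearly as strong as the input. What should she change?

The straightforward reading is correct: the protein did not bind, and she should improve the binding conditions.

A faint eluate can have a less visible cause. When agarose is melted without a thiol reductant, protein may attach to silica and resist release, possibly through oxidative crosslinking. The sign is protein missing from every collected fraction, and the remedy is about 1% reductant before heating. Here, however, the flow-through contains nearly all the input, so very little can be left on the membrane. Extra DTT or a stronger eluent cannot recover protein that has already passed through.

Her solution lacks sodium chloride, which improves binding, and is near neutral, where proteins below about 25 kDa bind less well. She should proceed as follows.

1. Combine a fresh slice with 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl. This keeps the iodide at 5 M and supplies 1 M NaCl.
2. Confirm the agarose concentration. Here 9% divided by 15 is 0.6%, which is suitable. Values over 0.8% reduce recovery.
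3. Include fresh 1% DTT before warming, as she did originally.
4. Lower the pH to slightly below 5, expecting a modest gain from this change.
5. Stop heating as soon as the slice disappears, and spin the liquid through in portions, saving the flow-through.
6. Keep the absolute ethanol rinse, and elute with 0.1% SDS in 20 mM Tris at pH 8.
7. Run matched proportions of input, desalted flow-through, rinse and eluate again, with a dilution series of the input for quantification.

Better binding will appear as a shift of protein from the flow-through lane to the eluate lane. These conditions have had limited testing, so her own gel should decide whether they are sufficient. If much protein still passes through, she should try another brand of column, since brands differ.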